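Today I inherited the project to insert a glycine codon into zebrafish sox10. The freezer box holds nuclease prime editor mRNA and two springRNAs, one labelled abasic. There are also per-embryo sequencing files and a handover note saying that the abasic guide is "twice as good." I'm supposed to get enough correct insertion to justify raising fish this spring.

I need to know what "twice" was divided by. If it was edited reads, the spacer could score better just by preventing scaffold read-through. In embryos, I can't assume those lost alleles become exact, whatever happens in human cells. I'll recompute exact reads over all reads.

Both guides still rely on messy end joining, so my best prospect of a severalfold gain is a pegRNA. I'll order one with about 13 nt of downstream homology template between scaffold and insert. That expectation rests on few loci, so I'll sequence ten embryos before committing tanks.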